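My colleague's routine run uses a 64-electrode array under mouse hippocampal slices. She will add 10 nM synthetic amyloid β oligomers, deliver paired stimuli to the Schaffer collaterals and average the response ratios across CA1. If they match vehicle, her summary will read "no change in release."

That summary would overreach. At these synapses, this dose can increase release while leaving the ratio unchanged, and extra electrodes only repeat the same indirect measurement. Because results vary between labs and doses, she should check release in her own slices with FM1-43: load, wash, then image every 15 seconds while unloading at 10 Hz. Array recordings with 100 µM cyclothiazide in both groups, plus time-matched drug-free controls, can serve as support. She should write her summary from the oligomer and vehicle unloading half-lives.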